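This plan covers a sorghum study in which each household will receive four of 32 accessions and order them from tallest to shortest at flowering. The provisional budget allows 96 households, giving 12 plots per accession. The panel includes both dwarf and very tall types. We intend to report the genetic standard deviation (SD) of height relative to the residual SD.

Estimating accession means from ranks and then weighting them by precision could understate this panel's diversity. That analysis tends to give too small a genetic SD at ratios of around two or higher when replicates are few. The bias is established for simulated single-environment trials with 20 varieties ranked in threes and a normal trait, so we will test our four-entry layout before sowing.

We will generate heights under the planned allocation with residual SD 1 and genetic SDs of 1, 2, 4 and 6, making 50 datasets at each. Every dataset will be analyzed both as heights and as household rankings. We will compare the estimates with the truth on a common scale and tally failed fits.

If both analyses recover the truth with few failures, the layout will stand. If both miss, we will rework the design and analysis. If only the rankings run low or fail often, adequate replication could mean over 100 households per accession. That exceeds our budget, so in that event we will issue measuring poles and record heights directly.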